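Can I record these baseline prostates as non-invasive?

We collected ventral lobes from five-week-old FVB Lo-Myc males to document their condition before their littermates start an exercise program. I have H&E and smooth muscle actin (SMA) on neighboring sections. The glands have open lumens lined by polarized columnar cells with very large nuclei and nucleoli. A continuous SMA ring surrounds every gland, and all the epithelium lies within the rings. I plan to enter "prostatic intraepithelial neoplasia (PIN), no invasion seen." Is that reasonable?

Yes, enter it as planned. SMA becomes misleading in MYC mice when a missing sheath is read as cancer. Pre-invasive cribriform glands often shed their muscle yet keep basal cells, so a firm carcinoma call then needs both infiltration and complete loss of keratin 5 or p63. Those glands also give rise to microinvasion, which looks blander than PIN.

Your rings are continuous and enclose all the epithelium, so there is no suspect border for an extra stain to resolve. Large nucleoli are typical of PIN, which is expected at five weeks.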